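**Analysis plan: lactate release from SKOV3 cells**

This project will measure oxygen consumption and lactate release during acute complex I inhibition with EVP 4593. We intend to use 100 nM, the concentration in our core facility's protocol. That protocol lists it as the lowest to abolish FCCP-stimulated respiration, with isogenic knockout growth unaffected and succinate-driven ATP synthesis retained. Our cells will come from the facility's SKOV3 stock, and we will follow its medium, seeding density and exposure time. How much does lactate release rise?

Most people would simply take the listed concentration and compare treated wells with vehicle. Here that is correct.

Borrowing a dose causes trouble when it moves into a different system. An amount that stops respiration in one line can fall far short in another, by a margin that depends on the inhibitor. Primary cells and nutrient-restricted media also call for a fresh check. In this project, however, the cell stock, medium, density and exposure are those for which the dose was set. Full blockade and specificity are already documented for these conditions, so another titration and knockout comparison would repeat existing work.

We will proceed as follows.

1. We will seed cells according to the facility's protocol and distribute treatments across plate positions. Cell-free wells will provide blanks.
2. Wells will receive 100 nM EVP 4593 or matched vehicle, with DMSO at or below 0.1%.
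3. On the respirometry plate, we will record basal oxygen consumption, then add drug or vehicle, oligomycin, FCCP at its separately titrated concentration, and rotenone with antimycin A. The final rate will be subtracted from earlier rates to give mitochondrial respiration.
4. On a parallel plate, we will sample medium at the start and end of the protocol's exposure period and read lactate against a standard curve.
5. We will calculate release as the blank-corrected rise in lactate concentration, multiplied by medium volume and divided by cell number and elapsed time.
6. We will average technical wells within each independent culture, calculate the treated-to-vehicle ratio for that culture, and summarize the log ratios with a mean and confidence interval. These will be converted back to fold changes.

The report will cite the facility's validation, noting that a knockout growth test cannot exclude side effects that leave growth unchanged. We will run the experiment at 100 nM as planned.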